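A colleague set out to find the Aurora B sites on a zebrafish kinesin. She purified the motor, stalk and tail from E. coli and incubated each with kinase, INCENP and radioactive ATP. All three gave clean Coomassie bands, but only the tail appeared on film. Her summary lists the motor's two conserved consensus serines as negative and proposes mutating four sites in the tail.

The motor should be listed as unresolved. A clean band can contain misfolded protein, and a fragment can stay blank even when a shorter piece of it labels efficiently. She should express about 120 residues around those serines, cutting in loops within the motor, and assay that beside the longer construct. Only if short, soluble versions also fail should she provisionally drop the region. If any shows reproducible, kinase-dependent labeling, its conserved serines deserve mutagenesis however bright the tail is, along with a check in native protein, because trimming can expose buried residues.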